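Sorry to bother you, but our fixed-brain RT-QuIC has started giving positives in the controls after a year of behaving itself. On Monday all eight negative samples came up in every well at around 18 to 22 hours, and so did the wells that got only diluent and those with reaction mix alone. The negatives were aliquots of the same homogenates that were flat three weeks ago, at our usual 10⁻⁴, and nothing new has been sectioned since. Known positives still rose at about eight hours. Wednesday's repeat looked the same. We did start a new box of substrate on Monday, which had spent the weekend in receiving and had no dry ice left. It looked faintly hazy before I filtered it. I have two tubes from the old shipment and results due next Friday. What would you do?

The new substrate is almost certainly the cause. It probably thawed and aggregated, and filtering can leave small nuclei behind. Conversion in reaction mix alone points away from your homogenates, leaving a contaminated shared reagent as the runner-up and reader overheating a distant third.

1. Quarantine the box and request an urgent replacement today, with a photograph of the haze. Treat both runs as invalid, and don't try to rescue the protein.

2. Use one old tube for a small comparison of old and new substrate, each with your current buffers and freshly made ones. Give each combination four wells apiece of mix alone, negative homogenate and known positive. Thaw and filter the substrates separately.

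3. If only the new substrate fires unseeded, you have your answer. If both fire only with current buffers, discard those stocks. If everything fires, check the reader's temperature and shaking, decontaminate the setup area and switch pipettes.

4. Once the old substrate runs clean, use the second tube for the most urgent samples with full controls. Count the wells it will cover first, allowing for filtration losses, and start by Monday or Tuesday.

5. Check the replacement against negatives and a weak positive before use. If it will be late, borrow validated substrate or warn the recipients now.

Don't shorten the cutoff to save this week's plates, because weak positives could overlap that background.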